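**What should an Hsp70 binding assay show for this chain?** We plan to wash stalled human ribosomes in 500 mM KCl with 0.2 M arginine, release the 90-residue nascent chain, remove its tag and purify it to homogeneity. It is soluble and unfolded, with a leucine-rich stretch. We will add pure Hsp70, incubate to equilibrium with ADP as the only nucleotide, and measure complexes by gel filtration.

**Best answer.** The obvious worry is that ATP would make Hsp70 let go during the run, but your buffer has none.

You are inferring binding from two things travelling together. That misleads when the recovered particle includes a neighbour that could be the real partner. It is a risk with ribosomes washed your way: they can lose the 40S subunit, and residual Hsp70 probably holds a newly exposed ribosomal protein while being credited to the chain.

For that to happen, however, ribosomal protein must be present. Your chain is pure and untagged before it meets the chaperone, so there is no such neighbour.

Expect binding, since Hsp70 favours exposed hydrophobic stretches, although the amount will depend on affinity and concentration. Run each protein alone and then the mixture, as usual, and read a shift of the chain into the Hsp70 fractions as binding to the released chain.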